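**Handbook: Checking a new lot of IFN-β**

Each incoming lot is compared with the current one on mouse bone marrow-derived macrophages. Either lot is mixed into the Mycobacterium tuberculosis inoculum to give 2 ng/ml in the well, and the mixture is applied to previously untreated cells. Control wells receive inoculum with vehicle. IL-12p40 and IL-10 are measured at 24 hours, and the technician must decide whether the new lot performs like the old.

Most people would first look for lower IL-12p40 with higher IL-10, and that is correct here.

1. Note when the cells meet IFN-β, because exposure 8–12 hours before infection can raise p40 despite increased IL-10. Here it arrives in the inoculum, so expect ordinary suppression.
2. Divide each lot's readings by the infected vehicle control, because baselines vary between cell preparations. Expect roughly a third of the p40 to remain.
3. Accept the lot if its ratios match the old lot's within normal assay variation, since that indicates comparable performance.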